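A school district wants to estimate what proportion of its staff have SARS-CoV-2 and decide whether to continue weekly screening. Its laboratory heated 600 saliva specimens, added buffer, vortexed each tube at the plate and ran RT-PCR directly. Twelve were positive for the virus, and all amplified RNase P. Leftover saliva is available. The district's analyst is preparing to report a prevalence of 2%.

Unextracted saliva contains particles that, when resuspended, can delay viral amplification enough to make positives read negative, probably through inhibition.

**1. Can the analyst rely on 2%?**

Not yet. Vortexing at the plate may have hidden infections. RNase P offers no assurance, because it can amplify normally while the viral signal is lost.

**2. How should the laboratory obtain a better count?**

It should retest the leftovers. After heating, buffering and mixing, tubes must stand upright for at least five minutes, and only undisturbed supernatant should enter the wells. The benefit is inconsistent across laboratories, so it should also spike a few dozen individual negatives with inactivated virus before heating and compare detection mixed and settled.

**3. Will the new count give the true prevalence?**

It may still be low, since some settled specimens fail too. Spike recovery gauges interference but does not capture infections with little virus in saliva. The analyst should report a detected proportion with that caveat, and suspected cases need extraction or a swab.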